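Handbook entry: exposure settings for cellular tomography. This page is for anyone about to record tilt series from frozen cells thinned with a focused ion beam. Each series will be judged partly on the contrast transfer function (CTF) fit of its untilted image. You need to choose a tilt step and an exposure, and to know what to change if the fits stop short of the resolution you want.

1. Collect dose-symmetrically, ±60° from the pretilt, in 3° steps at about 3.2 e⁻/Å² per image. Spending the same total on 5° or 10° steps worsens alignment and ribosome template matching.
2. Fit the motion-corrected image at effective zero tilt with Gctf or CTFFIND4, logging score and resolution separately. In untilted lamella images, going from about 1 to 9 e⁻/Å² raises the score but barely extends the fit.
3. Align by patch tracking, reconstruct, and measure local thickness in IMOD, because thinner areas fit further. These patterns hold for Dictyostelium at 300 kV with energy filtering and are the starting expectation elsewhere.
4. Plot resolution against thickness at similar dose and defocus. Expect a scattered trend, since thickness explains only part of the variation. A flat plot calls for examining fit settings, drift and contamination, then comparing two doses at matched thickness.
5. With the expected trend, try a few thinner lamellae beside your usual ones. Extra milling might not rescue poor areas, so give most of the session to areas that are already thin, at unchanged exposure.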